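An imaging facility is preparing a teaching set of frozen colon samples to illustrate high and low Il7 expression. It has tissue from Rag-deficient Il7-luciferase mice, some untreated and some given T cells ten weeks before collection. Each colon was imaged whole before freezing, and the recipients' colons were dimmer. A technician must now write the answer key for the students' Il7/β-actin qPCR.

**What would a key copied from the images get wrong?** It would predict lower Il7/β-actin in recipients, where a modest rise is likelier.

**Why can the assays disagree?** T cells consume IL-7, reversing epithelial overgrowth, so fewer producers emit light. Losing epithelium removes Il7 and β-actin RNA together, largely cancelling in qPCR. Meanwhile, consumption apparently relieves IL-7 receptor-dependent repression of Il7.

**How should the key be checked?** Findings vary between laboratories, so run the qPCR beforehand. Divide the light fold change by the producer-number fold change, estimated from sections, and compare directions.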